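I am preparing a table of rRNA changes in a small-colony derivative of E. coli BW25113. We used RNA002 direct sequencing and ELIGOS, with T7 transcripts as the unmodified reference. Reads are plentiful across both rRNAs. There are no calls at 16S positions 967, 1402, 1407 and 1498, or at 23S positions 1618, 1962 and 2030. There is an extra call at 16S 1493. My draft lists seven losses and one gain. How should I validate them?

Before validating anything, ask whether wild type would give a call at each of those positions. Expect even a normal strain to show only about 31 of the 36 known sites. Your best candidate is A2030.

1. Put BW25113 itself through the identical workflow. Meanwhile, assume provisionally that m5C967, m5C1407, m5C1962, m4Cm1402 and m6A1618 are normally missed, while m6A2030 is normally called. The two m6A sites behave differently despite identical chemistry. Not every lab finds the same pattern, so let your parent run settle it.
2. Set the initial cutoffs to an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, and adjust them using known parental sites. The ratio is native errors over correct reads, divided by the same quantity for the T7 control.
3. Look roughly five bases upstream and downstream of every site. The m3U1498 signal can fall five bases upstream, so your 1493 call probably removes both the gain and one loss. A second caller agreeing on 1493 would not make it a new site.
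4. Enter the five normally missed sites as undetermined, along with any poorly covered position. Enter A2030 as a candidate loss or reduction if its whole window lacks calls.
5. Plot the A2030 error rates for derivative, parent and transcript. Matching the transcript supports loss, falling between the two suggests partial methylation, and matching the parent implicates your threshold. Do not convert these rates into percentages modified.
6. Inspect rlmJ and its promoter, then test A2030 by SELECT or oligonucleotide mass spectrometry, ideally including an rlmJ knockout and a complemented strain. Complete loss should roughly halve m6A in purified 23S rRNA, although nucleoside analysis cannot identify which site went.

To resolve the undetermined rows, use another approach, such as mass spectrometry or, for m5C, CHEUI.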